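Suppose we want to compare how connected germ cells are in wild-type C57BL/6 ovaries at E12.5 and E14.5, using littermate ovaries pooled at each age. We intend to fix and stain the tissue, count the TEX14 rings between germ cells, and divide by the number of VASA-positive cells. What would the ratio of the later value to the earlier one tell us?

Let R be RacGAP rings per germ cell and f the fraction carrying TEX14. The TEX14 count is approximately T = fR, so:

T(late)/T(early) = [f(late)/f(early)] × [R(late)/R(early)].

Because f climbs from about 0.5 to 0.9, T rises about 1.8-fold even with R constant. Requiring both markers also gives fR.

R does not actually rise, but it may include short-lived midbodies as well as young bridges, so neither quantity alone establishes how connectivity changes. Co-stain RacGAP, TEX14 and VASA, count each separately, and report R, T and f at both ages.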